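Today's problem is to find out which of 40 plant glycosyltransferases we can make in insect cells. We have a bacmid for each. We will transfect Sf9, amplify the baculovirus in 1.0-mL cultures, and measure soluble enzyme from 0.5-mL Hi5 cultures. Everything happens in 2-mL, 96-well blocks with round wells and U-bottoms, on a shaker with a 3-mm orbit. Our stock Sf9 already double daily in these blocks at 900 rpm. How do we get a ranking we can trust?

Turn the shaker up to 1,200 rpm, and leave it there for growth, transfection, amplification and expression. Check that the 3 mm on its label is the orbit's diameter.

Why abandon a speed that works? Because you have only seen it work on your smallest cells. Sinking speed goes with diameter squared, so an Sf9 cell that swells by a quarter after infection sinks about 1.6 times faster. Hi5 are large from the start. At 900 rpm both can collect on the bottom, and your virus stocks become uneven before expression even begins. Orbital acceleration is (2πN/60)² × d/2, with N in rpm and d in meters, so 900 rpm gives little more than half the 2.4 g you get at 1,200. Resist the urge to be gentle with infected cells.

Next, fit a breathable seal and incubate at 27 °C and about 70% humidity. End each incubation within about four days, since evaporation changes the medium.

Then test Hi5 and visibly swollen Sf9 at your working volumes. Stop the shaker and look for sediment at once. Count a sample of the upper liquid, resuspend, and count again. If the count rises, cells were settling. To compare speeds, try 1,000, 1,200 and 1,400, because a series that stops at 1,000 may offer only bad choices. You want no sediment, good viability and a dry seal.

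Finally, compare titer and yield with flasks. If wells disagree, exclude settling before you blame an enzyme or its virus. A fluorescent marker will show weakly infected wells, and another amplification can even them out.

These checks matter because the setting comes from a single laboratory, with no established upper limit or measured penalty for going slower. Square wells, other orbits and volumes outside 0.5-1.0 mL need fresh validation.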